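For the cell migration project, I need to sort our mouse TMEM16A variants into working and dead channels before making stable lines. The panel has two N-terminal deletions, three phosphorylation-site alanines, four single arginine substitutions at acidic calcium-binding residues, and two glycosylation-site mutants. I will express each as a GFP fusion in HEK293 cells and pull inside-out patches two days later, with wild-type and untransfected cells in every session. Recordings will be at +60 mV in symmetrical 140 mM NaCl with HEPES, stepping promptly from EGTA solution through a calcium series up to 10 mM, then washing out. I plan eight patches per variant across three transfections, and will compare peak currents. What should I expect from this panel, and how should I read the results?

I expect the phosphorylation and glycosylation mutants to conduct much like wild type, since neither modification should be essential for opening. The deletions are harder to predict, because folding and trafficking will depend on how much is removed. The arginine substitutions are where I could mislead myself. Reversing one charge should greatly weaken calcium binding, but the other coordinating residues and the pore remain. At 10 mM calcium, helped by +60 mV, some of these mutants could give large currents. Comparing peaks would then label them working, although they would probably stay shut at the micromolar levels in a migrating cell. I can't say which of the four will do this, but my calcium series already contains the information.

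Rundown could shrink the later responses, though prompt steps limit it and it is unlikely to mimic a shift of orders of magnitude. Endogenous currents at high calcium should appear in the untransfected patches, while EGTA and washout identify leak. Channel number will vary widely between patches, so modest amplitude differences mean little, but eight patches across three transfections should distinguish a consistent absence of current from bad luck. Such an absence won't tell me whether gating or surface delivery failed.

Nor will it show that the channel is incapable of opening. Is there any guarantee that my highest dose overcomes a reversed charge in the calcium site? There isn't, so an intact pore could look dead throughout the series. That argues for a chemically different activator, but principles alone would not identify it. Limited experimental evidence on this channel suggests that cadmium, though weak on wild type, can open single binding-site mutants that ignore calcium. It takes millimolar concentrations, and the mechanism is unsettled.

I'll therefore add a final step of 10 mM CdCl₂ in chelator-free NaCl and HEPES at +60 mV, checking that any current washes out and that untransfected patches lack it. Normal calcium sensitivity will mark a variant as working. A strongly shifted curve or a cadmium-only response will mean that it reaches the membrane and conducts but is poorly activated by calcium. Anything unresponsive to both goes down as unresolved, and I won't build a line labeled dead on that evidence.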